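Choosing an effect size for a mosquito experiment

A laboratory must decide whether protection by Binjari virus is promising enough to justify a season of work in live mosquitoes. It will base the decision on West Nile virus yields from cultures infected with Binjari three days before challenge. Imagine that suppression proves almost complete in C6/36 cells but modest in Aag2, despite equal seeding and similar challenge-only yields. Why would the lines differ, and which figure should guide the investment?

The two cultures are in very different condition while the challenge virus grows. C6/36 cells lack effective RNA interference, and some four days of acute Binjari infection reduces their viability by over half. Aag2 cells keep a normal appearance and roughly three quarters of their viability. Challenge-only controls contain no Binjari and cannot reveal this difference.

The damage is established, whereas its contribution to suppression is only probable. Real competition for cellular resources may also be involved. The larger figure consequently supports neither a forecast of strong protection nor a claim that RNA interference is unnecessary.

To assess the comparison, examine triplicate Binjari-only and uninfected cultures of each line by microscopy and MTT on the challenge and harvest days. A clearly greater loss in C6/36 marks it as confounded, without explaining the low yield. Persistently infected C6/36 cultures offer supporting evidence, as they look normal and retain weaker exclusion. They also contain less Binjari, so they do not separate damage from viral load.

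Base the investment on the suppression measured in RNAi-competent Aag2 cells previously cleared of resident viruses.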